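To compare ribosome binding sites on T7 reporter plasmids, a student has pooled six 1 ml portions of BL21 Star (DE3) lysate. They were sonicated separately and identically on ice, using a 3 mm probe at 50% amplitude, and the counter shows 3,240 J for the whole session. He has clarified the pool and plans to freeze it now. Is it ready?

The counter sums energy over all portions, so each received 3,240 / 6 = 540 J, giving 540 J/ml. Extract activity rises with dose as cells break, peaks near that value for this setup, and falls with further sonication. Near 1,070 J/ml, enough is lost that an hour of run-off at 37°C and another spin become worthwhile. His extract sits at the peak, where BL21 Star performs well without that treatment. It follows that the pool is ready, and he should flash-freeze aliquots as planned.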